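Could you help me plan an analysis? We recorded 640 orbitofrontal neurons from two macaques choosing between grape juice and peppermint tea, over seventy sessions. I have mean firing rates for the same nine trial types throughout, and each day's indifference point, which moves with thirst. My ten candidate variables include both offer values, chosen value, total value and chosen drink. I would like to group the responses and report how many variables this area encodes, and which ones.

Settle how many variables there are with regression, and use clustering to judge which fit best. Regress each response on each candidate, adding variables while each explains at least another 5% of responses.

Next, pool sessions with similar indifference points. Centre responses and candidates, scale them to unit length, and add mirrored responses to cover negative encoding. Run spherical k-means across cluster counts, and confirm that clustering exceeds that in category-free simulations. For every candidate subset, assign responses to the nearest signed variable by cosine similarity. Score agreement between the partitions with adjusted mutual information (AMI), averaging pools by size. Report the best subset at every size.

Taking the highest AMI as your count would risk missing variables. Chosen value and total value correlate, so their clusters can merge. Shifting preferences broaden clusters further, and the chance correction can penalise even a real addition. The peak might show only about half the variables. Evidence for that figure is thin, so simulate known variables with your correlations, noise and daily drift, and count how many you recover.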